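"No colonies, so no binding" is how I'd have skimmed a yeast two-hybrid plate, where contact between two proteins permits growth. But a real partner can be missed if the cell destroys it quickly. Ordinary nutrients probably keep such a protein too scarce to register, and blocking its destruction can expose the interaction.

My other reading was on chick embryos. Weak staining for RARβ, a gene induced by retinoic acid, suggests little signalling in the late tailbud. Yet another target, Crabp2, shows activity there, possibly because different receptors read it. Both standard tests set a hurdle that the underlying event doesn't have to clear.

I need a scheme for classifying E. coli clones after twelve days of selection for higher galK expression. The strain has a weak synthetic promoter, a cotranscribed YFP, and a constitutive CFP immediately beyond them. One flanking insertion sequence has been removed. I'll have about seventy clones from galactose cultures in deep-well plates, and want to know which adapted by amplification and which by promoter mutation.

Cyan would be the quickest guide, but it sets its own hurdle: the duplication has to take in CFP. That matches the partner having to survive, or RARβ having to respond. Cells gain nothing by clearing it, so I'd record too few amplifications and too many promoter mutants. No additive can rescue a marker that was never copied, so I should change the readout, as the embryologists do.

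I can't lean on the deletion either. Repeat-independent duplications remain, can beat rare promoter substitutions, and can end just before CFP. I'll accept higher cyan as support for amplification and draw no conclusion from steady cyan.

Every clone will get galK qPCR against a distant single-copy locus, after minimal growth off galactose, with ancestral replicates marking the single-copy range. I'll sequence all the promoters, since a clone can have both changes. Then I'll confirm amplifications by their junctions, and promoter mutations by rebuilding them in the ancestor.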